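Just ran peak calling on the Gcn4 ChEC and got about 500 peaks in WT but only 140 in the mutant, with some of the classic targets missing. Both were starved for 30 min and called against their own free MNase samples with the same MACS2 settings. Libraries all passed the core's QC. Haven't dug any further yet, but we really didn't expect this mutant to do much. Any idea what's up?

Most likely, many peaks have slipped below the MACS2 threshold, which can happen with only a modest change in signal. Core QC won't catch that. I'd consider these causes in order:

- Usable depth or digestion differs. Fewer unique reads, higher background or a shallow mutant free MNase control can all cost peaks. Downsample to matched depths and call again. If fragment sizes differ, repeat a short digestion time course with the strains side by side.
- Gcn4 was induced less. Compare fusion levels by western blot at 0 and 30 minutes, and check ARG1 and HIS4 mRNA. Make sure the auxotrophies match, since a deletion marker such as HIS3 or LEU2 can change how starved the cells are.
- The mutant's control cuts more. Higher free MNase expression or more open chromatin can hide retained binding even at matched depth, so blot both controls too.
- Binding really is reduced. This becomes convincing if protein levels, control tracks and digestion match and an independent isolate agrees.

First, plot fusion and free MNase signal separately for both strains over all 500 WT sites, and look at the missing classic targets in a browser. Peaks that are present but uncalled point to thresholds, a higher control points to the free MNase sample, and uniformly weaker fusion signal makes the western your next step.

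If the control has shifted, try dividing each target's upstream signal by the signal around its transcription end site in the same library (500 bp each), provided those ends are unbound and not selectively altered. Score free MNase separately, checking that it stays low and similar in both strains.

For the final comparison, test replicate counts over a shared peak set in DESeq2 instead of comparing peak numbers. If it remains ambiguous, ChIP-qPCR at three or four missing targets gives an independent check.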